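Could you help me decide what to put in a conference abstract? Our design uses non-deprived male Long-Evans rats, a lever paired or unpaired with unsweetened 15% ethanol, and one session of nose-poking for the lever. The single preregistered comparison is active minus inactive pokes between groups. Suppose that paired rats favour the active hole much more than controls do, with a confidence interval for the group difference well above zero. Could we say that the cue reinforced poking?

Yes. Extra sessions matter when an opening test with an ethanol cue shows no preference. In rats like yours, that test can miss an effect that appears on certain later days in sign-trackers, the animals that engage the lever during training. A negative verdict therefore needs about four daily tests.

In the case you describe, your planned comparison is already clearly positive. The inactive hole accounts for general poking, and the unpaired group accounts for interest in a lever that predicts nothing. The possibility of missing an effect takes nothing away from detecting one.

Laboratories differ in what they find, so check your own pattern with the usual plot of individual scores, group means and confidence intervals, marking the sign-trackers. Give the group sizes, the estimated difference and the preregistered test. State that the measurement came from a single session, and keep any lever activations as a separate measure of attraction.

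Then submit the abstract, saying that the ethanol-paired lever served as a conditioned reinforcer.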